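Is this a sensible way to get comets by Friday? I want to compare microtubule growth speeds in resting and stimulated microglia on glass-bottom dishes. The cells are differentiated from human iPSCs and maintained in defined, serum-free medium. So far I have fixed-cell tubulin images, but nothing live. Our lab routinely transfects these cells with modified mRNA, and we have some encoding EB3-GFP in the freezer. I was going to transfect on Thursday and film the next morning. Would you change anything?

Go ahead with the mRNA on Thursday. It expresses within hours, and your lab already knows how to deliver it to these cells.

I would answer differently for microglia shaken off newborn mouse glial cultures and kept in serum. People choose mRNA for those because they expect AAV to be slow or ineffective, yet catalogue AAV-DJ carrying a single-stranded CBh cassette gives dim, even, trackable labeling in two days at 5 × 10^4 genomes per cell, with no detectable inflammatory marker induction. Even that needs a local trial run, since experience varies between labs. Your cells are human and serum-free, so it gives you no reason to switch.

Set up a few mRNA amounts and choose the smallest that shows distinct comets, because excess EB3 coats the microtubule lattice and can alter growth. Include untreated and reagent-only dishes, and check inflammatory and interferon-responsive genes, as transfection can itself stimulate microglia. Finally, film both conditions at the same interval after transfection, since expression changes as the mRNA decays.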